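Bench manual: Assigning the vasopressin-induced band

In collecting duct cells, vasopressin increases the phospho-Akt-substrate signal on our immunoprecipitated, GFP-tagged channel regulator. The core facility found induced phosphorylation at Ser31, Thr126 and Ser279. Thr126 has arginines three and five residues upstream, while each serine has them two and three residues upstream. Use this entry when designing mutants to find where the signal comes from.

The customary test is to mutate the consensus residue, Thr126, and look for a blank lane. It overlooks the antibody's ability to detect PKA-type sites such as these serines. Expect T126A to stay positive even if Thr126 is normally phosphorylated.

1. Build the three singles, the doubles and the triple, because clearing the signal will probably take several substitutions.

2. Treat each construct and wild type with vehicle or vasopressin, to separate induced from basal signal.

3. Express phospho-signal relative to recovered GFP fusion. Divide each mutant's hormone-induced rise by the wild-type rise to obtain the fraction retained. Prior evidence is narrow and offers no expected value.

4. Find the combination that leaves only background induction, and confirm that it still regulates the channel. If none clears the signal, inspect unmapped regions.

5. Read each double against the triple, since this shows whether the one remaining site is detected.

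6. Confirm endogenous sites with mutant-validated, site-specific antibodies, and identify the kinase with inhibitors and control substrates. The motif blot establishes neither.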